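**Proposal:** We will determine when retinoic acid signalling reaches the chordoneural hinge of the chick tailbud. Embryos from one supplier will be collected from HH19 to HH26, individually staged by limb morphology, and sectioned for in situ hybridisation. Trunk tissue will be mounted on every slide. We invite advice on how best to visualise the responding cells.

**Review:** Uneven development between eggs is the obvious threat to a time course, but individual staging deals with it.

More serious is that onset will be dated through an indirect sign. Such signs can need more than the process they track, making it seem late or absent. Bacteria cleaving the polymer levan can fail to clear agar, probably because clearing takes further digestion. Here the added need is transcription of your chosen gene. Choose the standard RARβ, which responds weakly in late tailbud, and you might report that signalling never arrives.

Please specify Crabp2, which detects it, perhaps because its response elements are DR1/DR2 and not DR5. Your trunk tissue cannot establish sensitivity in the hinge, so add HH19-22 tailbud explants cultured for 24 hours with vehicle or 5 µM RAR and RXR antagonists. Develop these together, and require a local drop in staining before assigning an onset.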